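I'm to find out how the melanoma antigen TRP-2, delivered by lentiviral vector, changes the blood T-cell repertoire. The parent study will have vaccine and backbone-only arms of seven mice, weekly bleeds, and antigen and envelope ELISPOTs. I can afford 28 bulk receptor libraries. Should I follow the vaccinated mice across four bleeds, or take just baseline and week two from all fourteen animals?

Four bleeds would give a nicer curve, but its only reference would be animals to which nothing had yet been done. Everything the procedure causes would then be ascribed to its active ingredient. I remember that plant stem pieces can double their chromosomes after mere shaking in solvent-containing medium, possibly from stress, flattering the drug supposed to do it.

My equivalent is the vector preparation, whose proteins probably expand clones too. I could end up drawing a detailed curve of that response and labelling it TRP-2.

The evidence is modest, but an empty vector can bring diversity down some tenfold, about as far as a vaccine, even when envelope ELISPOT is near background and antigen ELISPOT is strong. So I'll sequence all fourteen, after confirming that the arms match in production, dose, route and schedule. I'll compare their log diversity changes at equal depth. Similar drops won't mean TRP-2 failed, so I'll also compare V/J usage and the space taken by clones above 1%, where its effect may show more clearly.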